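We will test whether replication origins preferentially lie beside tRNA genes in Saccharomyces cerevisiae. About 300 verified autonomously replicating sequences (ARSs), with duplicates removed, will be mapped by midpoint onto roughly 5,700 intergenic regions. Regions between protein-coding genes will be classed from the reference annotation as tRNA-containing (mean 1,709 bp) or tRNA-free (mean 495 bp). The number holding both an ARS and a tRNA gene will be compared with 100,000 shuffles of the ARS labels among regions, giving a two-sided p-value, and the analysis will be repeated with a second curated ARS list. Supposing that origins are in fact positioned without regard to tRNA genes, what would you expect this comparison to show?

Your shuffle gives every intergenic region the same chance of holding an ARS. An origin placed without regard to tRNA genes, however, has more opportunities to fall in a long region, and your tRNA-containing regions are about 3.5 times as long as the others. The observed count retains that advantage while the shuffled counts lose it, so it does not cancel. Mapping by midpoint prevents double counting but leaves the difference in target size.

For a rough estimate, suppose 250 regions contain a tRNA gene. They make up 4.4% of the regions, so shuffling 300 ARS labels gives about 13 overlaps, with a standard deviation near 3.5. But they contain about 430 kb of the 3.1 Mb of intergenic DNA, or nearly 14%. Random placement along that DNA would put about 41 ARSs in them, occupying roughly 35 to 40 distinct regions. Only about 21 overlaps are needed for significance, so even a much weaker dependence on length would mislead you. Excluding the roughly 100 bp occupied by each tRNA gene barely changes this.

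The second curated list offers no protection, because it will contain many of the same origins and pass through the same biased comparison.

I would therefore expect an apparent enrichment of nearly threefold, with a p-value at or near the limit of your shuffles, around 0.00002, reproduced with both lists despite there being no real preference. Instead, place ARS midpoints randomly across intergenic base pairs, or shuffle labels among regions of similar length, ideally also matching the orientation of the flanking genes. Under your supposition, the enrichment should then disappear.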